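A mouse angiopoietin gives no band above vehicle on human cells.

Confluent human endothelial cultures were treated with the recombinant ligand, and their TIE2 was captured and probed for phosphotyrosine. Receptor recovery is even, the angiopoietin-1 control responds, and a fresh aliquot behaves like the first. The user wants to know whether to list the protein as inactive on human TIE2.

Check the junctions before listing it. Weak ligands can activate a little TIE2 at cell contacts, and lysis buries that signal among the remaining receptor. Stimulate confluent coverslips for one hour, fix, and stain for phospho-TIE2 (Tyr992) and total TIE2. Outline contacts without viewing the phospho channel, subtract background, and divide phospho by total within each outline. If this ratio consistently exceeds vehicle over at least three independent experiments, the ligand is active despite the blot. Record inactivity under these conditions only when imaging is negative too, with working controls.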